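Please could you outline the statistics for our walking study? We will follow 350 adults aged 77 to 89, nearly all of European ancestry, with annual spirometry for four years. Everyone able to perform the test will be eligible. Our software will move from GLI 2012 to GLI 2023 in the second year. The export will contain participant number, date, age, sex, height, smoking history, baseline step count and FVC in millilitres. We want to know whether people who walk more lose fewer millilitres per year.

Fit an ordinary mixed-effects model to the measured FVC, and let the software change go ahead as scheduled.

The choice of reference causes trouble when scores are calculated from predicted values. GLI 2023 expects slower decline in old age, and at average height its FVC exceeds every GLI 2012 group after about 78 in women and 91 in men. A series of percent predicted results would then step downward at the switch for those participants.

Your outcome is in millilitres, and neither eligibility nor any covariate uses a prediction. Changing the reference leaves every number in your export untouched, whatever makes the two equations diverge.

Here is the plan:

1. At each visit, use standard calibration and manoeuvre criteria, and record the largest acceptable FVC.
2. Arrange the data with one row per person per visit, and calculate time in years since that person's first test.
3. Express baseline walking in thousands of steps per day, centred on the sample mean.
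4. Model FVC using time, walking and their interaction. Include baseline age, sex, height and smoking, together with their interactions with time, since these can relate to both level and decline.
5. Give each participant a random intercept and a random slope for time, and retain all valid visits, including those from people who later leave.
6. Inspect the residuals as you would for any such model, and tabulate attendance at each visit.
7. Extract the walking-by-time coefficient and its 95 percent confidence interval.

That coefficient is the difference in annual FVC change associated with another thousand daily steps. A positive value means that people who walk more lose less volume each year.

Pool the visits from before and after the update in this one model, and report that coefficient in millilitres per year per thousand steps as your main result.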